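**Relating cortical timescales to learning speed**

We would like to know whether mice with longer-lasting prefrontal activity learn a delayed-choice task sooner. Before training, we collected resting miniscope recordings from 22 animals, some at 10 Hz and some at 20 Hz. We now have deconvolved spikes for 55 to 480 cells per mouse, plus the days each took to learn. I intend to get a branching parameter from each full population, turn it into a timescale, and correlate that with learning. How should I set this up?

**Best answer:** Put the mice on an equal cell count before correlating anything. Multistep regression tolerates randomly missed spikes, but a miniscope watches the same few cells and sums their spikes over each frame. This pulls the branching parameter m down, severely below roughly 100 cells, and shortens the timescale. At 10 Hz, reading a true 0.9 as 0.8 roughly halves it. Your correlation could end up reflecting cell yield.

1. Add spikes across cells to get A(t). Regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k. The timescale is τ = −Δt/ln(m), where Δt is the frame interval. Use a shared lag range covering several τ.

2. Screen for nonstationarity by also fitting a line and an exponential with an offset. Discard a recording if the line beats the plain exponential, the offset more than halves the squared residual, or the two τ values differ by over twice the smaller. A nonsignificant mean r_k alone does not disqualify a clear decay.

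3. Refit many random cell subsets at several sizes, and graph m against size for every mouse. If all the graphs are flat throughout, you can skip matching.

4. Otherwise, with learning scores hidden, select one size where they level off. Start by considering 125 or more, but trust your graphs, since that figure rests on one model. Leave out smaller recordings and report how those mice learned. Cutting everyone to 55 is a poor fix because the bias also varies with true m.

5. Average m across repeated draws at your chosen size. Regard it as a probable lower bound, particularly if the graphs still climb.

6. Convert to τ, which makes your two frame rates comparable, and run the correlation.

7. Matching has not been validated, so repeat the correlation at other sizes, including one that readmits the excluded mice. Also verify that shuffling time brings r_k to about zero.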